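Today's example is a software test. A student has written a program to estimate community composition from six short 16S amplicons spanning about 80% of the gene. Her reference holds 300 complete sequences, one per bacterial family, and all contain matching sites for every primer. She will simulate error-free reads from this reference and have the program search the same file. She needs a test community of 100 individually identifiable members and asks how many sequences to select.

She should select 100, without replacement. Let us see why the simple answer holds.

Partial gene coverage causes trouble when a reference contains very close neighbours. If two entries differ only in bases that you never read, no software can separate them. In unclustered Greengenes this is so common that a six-region panel leaves only around 40% of entries unique. Someone sampling from that collection would need well over twice as many draws as usable members.

Now look at her file. It has one sequence per family, and her program searches nothing else. Sequences that far apart differ at many positions, including throughout the variable regions she reads. The near-identical neighbours are absent, and every entry amplifies. Applying a 40% yield here would simply make her community larger than she wanted.

So she proceeds as usual. She first draws her 100 entries at random and gives each a known abundance, high enough to be well represented at her chosen read depth. She then extracts the six predicted products from each, keeping the primer labels for sorting and retaining only the intervening bases that a read would cover. Next she generates reads in proportion to the chosen abundances.

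Her program assigns those reads to their regions and fits one abundance vector to all six by maximum likelihood, with all 300 references available as candidates. The 200 she left out give it the opportunity to make false calls.

She then scores the output. Precision is the number of correctly reported members divided by the total reported. Recall is the number correctly reported divided by 100. She also compares the fitted abundances with those she supplied. If a member goes missing, she should examine her code and detection threshold. Her write-up should name the reference, since the scores describe performance on these well-separated sequences.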